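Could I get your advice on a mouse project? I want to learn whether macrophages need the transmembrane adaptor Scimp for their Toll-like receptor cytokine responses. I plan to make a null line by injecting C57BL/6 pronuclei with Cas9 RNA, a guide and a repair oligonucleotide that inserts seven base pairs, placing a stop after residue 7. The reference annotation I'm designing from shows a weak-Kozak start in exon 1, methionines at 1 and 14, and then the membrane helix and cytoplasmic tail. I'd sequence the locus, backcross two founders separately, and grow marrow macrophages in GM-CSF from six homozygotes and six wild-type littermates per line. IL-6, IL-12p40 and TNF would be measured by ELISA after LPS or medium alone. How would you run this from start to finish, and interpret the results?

I'd redesign the allele before injecting anything, because a stop after residue 7 probably won't give you a null.

What bothers me is the methionine at 14. The first start has a weak Kozak context, so some ribosomes will scan past it, and those that translate your seven-residue peptide may reinitiate just downstream. Would the frameshift from seven extra bases save you? No, because ribosomes starting at Met14 set their own frame, beyond the insertion. They would make Scimp lacking only 13 residues, with its membrane helix and entire signalling tail intact. That protein could well work, and I wouldn't count on nonsense-mediated decay to remove a message still being translated this way.

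Sequencing would confirm the edit, and both founder lines could agree, yet they would share the same flaw. Normal cytokines would then tell you almost nothing about whether Scimp is needed.

Instead, I'd use two guides to delete the coding region, or at least the helix and essential tail sequence, checking that splicing can't restore a useful product. Sequence the junctions, backcross two founders separately, and intercross heterozygotes to get your littermates. Before the main experiment, confirm loss of the transcript and blot macrophage lysates with an antibody against the tail, looking for smaller products too.

Then grow your six sex-matched mice per genotype per line in parallel. GM-CSF gives a mixture of macrophages and dendritic-like cells, so check that the composition is comparable and plate equal numbers. Use medium alone and a few LPS doses, collecting at roughly 6 and 24 hours, with the mouse as your replicate.

Lower cytokines in both lines, ideally restored by re-expressing Scimp, would show that it contributes to those TLR4 responses. Unchanged cytokines in a verified null would argue that it is dispensable under these conditions. Other TLRs would need their own ligands.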